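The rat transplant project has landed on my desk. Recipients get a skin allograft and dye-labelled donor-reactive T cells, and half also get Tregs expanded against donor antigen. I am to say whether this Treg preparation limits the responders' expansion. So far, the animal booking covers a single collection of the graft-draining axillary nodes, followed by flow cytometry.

I need more than that booking. Tregs may keep divided responders in the node while control cells depart, making a suppressed response look larger and more divided. That idea comes from mouse infection, so I must check it in rats. I will pilot responders alone, then harvest both groups on consecutive days spanning early division, splenic arrival and node decline. I will compare absolute responder counts and dye profiles across node, spleen and graft. A fuller node with fewer cells elsewhere suggests retention. Less dilution and lower counts throughout, without extra death, support suppression.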